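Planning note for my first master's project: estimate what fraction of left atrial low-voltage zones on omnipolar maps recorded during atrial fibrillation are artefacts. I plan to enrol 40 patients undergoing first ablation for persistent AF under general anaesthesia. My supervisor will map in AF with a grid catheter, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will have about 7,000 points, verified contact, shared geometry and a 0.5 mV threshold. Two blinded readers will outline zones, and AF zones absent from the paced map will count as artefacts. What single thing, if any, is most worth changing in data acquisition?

My estimate depends on the paced map being a fair test of whether an AF zone is real. Verified contact, dense sampling and shared geometry make poor contact and misregistration unlikely to dominate, and mapping before ablation excludes lesion effects. Ten minutes after cardioversion is short, but prolonged stunning is mainly mechanical, so I have no strong reason to wait longer.

Comparing omnipolar with bipolar voltage bothers me more, because bipoles read low when the wavefront crosses them sideways. However, provided the same grid is used and its signals are retained, I should be able to reconstruct paced omnipolar voltages afterwards.

What I cannot reconstruct is a condition I never recorded. Mapping at a slow, regular rate with a 0.5 mV cutoff is meant to find fixed scar, which stays abnormal however it is activated. Persistent AF also involves surviving but poorly coupled muscle. That tissue can conduct well at 600 ms, then slow, fractionate and lose voltage as intervals approach refractoriness. AF cycles are typically under 200 ms, so cardioversion and slow pacing remove both the wavefront collisions that lower voltage in healthy tissue and the stress that exposes diseased tissue. Both kinds of zone would disappear, and I would label them all artefacts. More patients would only make that misclassification more precise.

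A second pacing site would test direction but leave rate untested. A short-coupled extrastimulus would stress conduction while keeping activation organized and repeatable. It costs mapping time and may reinduce AF, so it belongs after the baseline map. It also cannot reproduce AF fully, so even zones that stay normal will only be presumed artefacts.

As planned, I risk overstating the artefact fraction by including real, rate-dependent abnormalities. I will ask my supervisor to add a map of extrastimulus beats from the same site, coupled about 30 ms above the atrial refractory period, and count only zones absent from both paced maps.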